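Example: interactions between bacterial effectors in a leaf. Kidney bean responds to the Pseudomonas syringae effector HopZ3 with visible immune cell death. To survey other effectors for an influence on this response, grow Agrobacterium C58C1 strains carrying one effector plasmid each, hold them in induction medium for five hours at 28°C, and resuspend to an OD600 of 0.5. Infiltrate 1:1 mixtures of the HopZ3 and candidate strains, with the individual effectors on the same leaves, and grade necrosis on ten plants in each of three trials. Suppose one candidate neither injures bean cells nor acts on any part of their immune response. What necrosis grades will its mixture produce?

The mixture should produce about the same necrosis grades as HopZ3 alone. The candidate by itself should give no necrosis beyond any slight background from infiltration with Agrobacterium.

Cell death occurs because bean cells recognise HopZ3 and mount a hypersensitive response. A candidate that causes no injury adds nothing to that damage, and one that acts on no part of immunity can neither block recognition nor interrupt the signalling that follows.

One might wonder whether delivering a second construct could lower HopZ3 expression enough to mimic suppression. Mixing equal volumes does reduce the HopZ3 strain from an OD600 of 0.5 to 0.25, while leaving total bacterial density unchanged. For that to alter the grades appreciably, HopZ3 delivery would have to be close to the minimum needed for visible death. An OD600 of 0.25 is still roughly a hundred million or more bacteria per millilitre, well within the usual range for transient expression. The hypersensitive response also behaves largely as a threshold response, so a cell that makes enough effector to trigger it dies whether or not it could have made twice as much. A twofold dilution might delay the onset slightly, but it is unlikely to change the developed lesion much.

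Competition between the constructs should also be small. Each plasmid is carried by its own strain, plant cells readily accept T-DNA from more than one bacterium, and one additional harmless protein takes up little of a cell's capacity for expression.

Individual patches will vary with leaf age and infiltration, which is why the comparison is made on the same leaves. Across ten plants in each of three trials, the grades for the mixture and for HopZ3 alone should largely overlap, and this candidate would be recorded as having no effect on HopZ3-triggered cell death.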